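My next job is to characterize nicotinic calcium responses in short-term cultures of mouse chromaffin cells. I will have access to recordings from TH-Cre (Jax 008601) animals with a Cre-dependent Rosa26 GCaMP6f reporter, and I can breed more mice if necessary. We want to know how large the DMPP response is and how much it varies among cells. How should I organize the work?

My instinct is to pool everything and trust F/F0 to cancel brightness. That won't do with this line. Its labeling is patchy, sometimes covering only a tenth of chromaffin cells. Barely fluorescent cells, which can make up a third in some cultures, give DMPP peaks seven- to eightfold below those of bright cells. Their traces are noisy and bleach, yet time to peak and half-width are nearly the same.

Subtracting an empty patch of coverslip leaves each cell's autofluorescence in F0. If dim cells express little indicator, that could squash their ratios. They could also have lower resting calcium and a smaller rise, so I need to keep both readings open.

The biggest improvement is the driver. I'll breed Sox10-Cre (Jax 25807) to the same reporter, which labels essentially all chromaffin cells and gives responses around fifteen times baseline. I'll verify coverage and identity by staining for GFP and tyrosine hydroxylase. That matters especially if we move to slices, where labeled glia are present, although they go undetected in short-term cultures.

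Next, I'll divide the existing recordings by resting brightness, comparing only those taken at identical settings. I'll name the groups high and low basal fluorescence and give each its own counts, amplitudes and kinetics. Ordinary F/F0 is reasonable for the bright group, which responds about as strongly as Sox10-Cre cells.

Because variability is our question, I also need the dim cells' indicator level. I'll record dim and bright cells together during DMPP, then saturate them with ionomycin and high calcium. After subtracting the signal of reporter-negative cells from every value, I'll calculate each cell's DMPP peak divided by its maximum. A much lower maximum with a similar fraction would point to weak expression.

I'll base our variability estimate on Sox10-Cre and report the older groups separately.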